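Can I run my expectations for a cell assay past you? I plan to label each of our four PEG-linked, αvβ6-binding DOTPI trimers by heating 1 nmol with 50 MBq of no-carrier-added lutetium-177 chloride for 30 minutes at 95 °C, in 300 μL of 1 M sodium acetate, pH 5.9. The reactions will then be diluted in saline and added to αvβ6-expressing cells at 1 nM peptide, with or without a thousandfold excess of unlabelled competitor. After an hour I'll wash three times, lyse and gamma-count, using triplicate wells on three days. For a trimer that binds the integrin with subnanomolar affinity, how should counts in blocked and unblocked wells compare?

We are borrowing a labelling method developed for DOTA peptides, so let's see what it relies on: excess chelator, enough heat to load the macrocycle, and a peptide that survives heating. Our 50 MBq of no-carrier-added lutetium is roughly 0.07 nmol, giving about a fourteenfold chelator excess. DOTPI has the same cyclen ring, with phosphinate arms that also bind lutetium well under these conditions. Small synthetic peptides and PEG linkers have no delicate protein fold to lose.

Could free lutetium still distort our counts, since we don't purify? We expect a few percent at most, which radio-TLC can confirm. Most of that washes away, and whatever sticks adds equally to blocked and unblocked wells. To hide the difference, labelling would have to fail badly or the free metal would have to stick far better than the peptide binds, and neither is likely.

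At 1 nM, a subnanomolar trimer should occupy a substantial share of receptors within the hour, while 1 μM of a good competitor should exclude nearly all of it. We therefore expect much higher counts in unblocked wells, with blocked wells at roughly a tenth of that level or less. The difference represents specific binding plus internalisation.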